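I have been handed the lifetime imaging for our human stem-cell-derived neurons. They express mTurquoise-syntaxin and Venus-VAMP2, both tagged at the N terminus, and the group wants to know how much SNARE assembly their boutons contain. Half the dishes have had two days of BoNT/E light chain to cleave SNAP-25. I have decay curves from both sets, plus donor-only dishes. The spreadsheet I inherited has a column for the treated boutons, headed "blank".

The usual move is to subtract that column, but those boutons probably contain real binding. FRET only needs my two labelled proteins to be close. Cleaving SNAP-25 stops fusion, so post-fusion cis complexes clear and the shafts fade. Syntaxin and VAMP2 can still associate in boutons, probably as binary complexes promoted by the active zone, although that mechanism is an inference.

I should therefore expect hotspots with roughly 15% of donor bound. Subtracting them could erase the whole bouton-specific pool.

I will take my zero from the donor-only dishes and compare cells at matched, near-endogenous acceptor levels. From two-exponential fits, corrected for incomplete decay, I will take the normalised fast amplitude, A1, as the bound fraction. Untreated A1(bouton) − A1(adjacent shaft) then estimates the trans pool. Treated boutons should land at that value or several points above it.

These expectations come from cultured cortical neurons, so I need to remeasure them here. Loss of intact SNAP-25 staining and of shaft FRET will tell me whether cleavage worked. I am renaming the column.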